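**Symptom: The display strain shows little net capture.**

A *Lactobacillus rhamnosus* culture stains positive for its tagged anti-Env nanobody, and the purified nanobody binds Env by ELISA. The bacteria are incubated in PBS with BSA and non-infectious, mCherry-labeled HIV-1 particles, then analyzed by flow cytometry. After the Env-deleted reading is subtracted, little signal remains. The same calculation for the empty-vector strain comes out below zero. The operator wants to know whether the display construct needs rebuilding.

The negative value on empty-vector cells is the clue, because it means that Env-deleted particles label these bacteria more than Env-bearing particles do. At equal doses, this shows that the control exaggerates background, so the construct may be fine.

**Likely cause**

Removing Env leaves the producer cell's glycoproteins in the particle membrane. They probably attach to lectins on the bacteria. Extra BSA is unlikely to help, since albumin does not compete for sugar-binding sites.

**Remedy**

1. Add methyl-α-D-mannopyranoside to PBS with 2% BSA at 9.7 mg/mL (50 mM). This is the essential change, and it applies to controls as well as samples.
2. Normalize the two particle stocks by p24.
3. Dispense 3 × 10⁷ washed bacteria per tube. Pair each strain with each particle type, and include a duplicate set without sugar on the first attempt.
4. Try 2.5–20 µL of concentrated particles at a fixed final volume. Keep the dose that best distinguishes capture from both the Env-deleted and empty-vector backgrounds.
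5. Allow binding for 4–5 hours at 4°C, which is workable but not optimized.
6. Wash the cells, fix them in 4% formaldehyde, and measure the fluorescent percentage. Two 1 mL washes in cold binding buffer are a sensible but unvalidated choice.
7. Using Env-bearing particles, subtract the empty-vector percentage from the display percentage. Always retain this control, as it may edge upward with sugar, and record all four readings.

**Confirming the repair**

Expect Env-deleted labeling to drop about four- to sixfold and to be alike on both strains. Env-bearing labeling of display cells should hardly move. Judge its size against a separate tag stain, since perhaps only a third of cells display the binder.

**If it persists**

Titrate the sugar. Support for this remedy is limited to one strain and particle system, so other strains may require other competitors. Leave it out if the binder recognizes mannose or if natural adhesion should count toward capture.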